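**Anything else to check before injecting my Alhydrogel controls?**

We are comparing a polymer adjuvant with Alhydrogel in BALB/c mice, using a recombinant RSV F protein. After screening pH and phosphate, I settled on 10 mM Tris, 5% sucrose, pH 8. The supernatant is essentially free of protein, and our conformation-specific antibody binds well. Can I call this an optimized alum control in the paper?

**Best answer:** Not yet, because your screen left out NaCl. Work out half the sum of each ion's concentration times its charge squared, and your ionic strength comes to roughly 5 mM. Sugar adds tonicity but no ions. Two alum preparations with the same pH and similar adsorption can immunize quite differently, with the low-salt one doing worse. That would exaggerate your polymer's benefit.

Make a batch that ends up at 5 mM Tris, 2% sucrose and 140 mM NaCl, pH 8, allowing for the volume of Alhydrogel. Confirm that F stays folded and mostly bound; 70–80% is fine. Mix and hold every batch identically, and check that they settle alike.

To justify "optimized," you need immune responses. Run both buffers at three antigen doses in tenfold steps, with constant aluminum and an F-only control. Bleed after each immunization and choose on titers across doses, ideally including neutralization. This also shows whether salt helps your antigen, which matters because the evidence is limited. If you only have cages for one control, use the salted version.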